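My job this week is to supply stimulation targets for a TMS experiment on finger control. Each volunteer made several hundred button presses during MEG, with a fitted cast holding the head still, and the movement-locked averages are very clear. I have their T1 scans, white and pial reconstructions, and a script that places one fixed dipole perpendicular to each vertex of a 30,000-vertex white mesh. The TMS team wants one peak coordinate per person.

These coordinates depend on the dipole directions, which can shift a peak by around a centimetre, so I should settle those first.

My instinct is to recover the full-resolution normals or average them over patches. Either would turn the dipoles only about 10°, though, and MEG needs roughly 15° to notice. Both also describe just the white boundary, which cortical columns may cross obliquely. Link vectors, running from white to pial, differ by about 25°, enough to improve the fit.

I will retain the same vertex indices on both surfaces and copy the triangulation, since separate decimation would break the pairing. At each white position w, with pial partner p, I will set the direction to (p − w)/‖p − w‖ and recompute the lead fields.

The evidence for this is limited, so I will invert each person's data both ways. A free energy difference above 3 favors the links, and one below −3 favors the normals. I will send the better model's peak and its displacement, noting that better fit does not prove anatomical truth.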